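Anyone making dopamine neurons would assume that a recipe used for fibroblasts will serve for glial progenitors too. I read that it gives few dopamine cells from glia, which do better in another medium without the chemical cocktail, possibly because they start closer to neurons.

RNA-making enzymes from bacterial viruses get similar treatment. They are screened in the alkaline buffer of the standard T7 enzyme, so those preferring mild acidity look weak and get dropped. In both fields, an inherited condition helps decide who looks good.

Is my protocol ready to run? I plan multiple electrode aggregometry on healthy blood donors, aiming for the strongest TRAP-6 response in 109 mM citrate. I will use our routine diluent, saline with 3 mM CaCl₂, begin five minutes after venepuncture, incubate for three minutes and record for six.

I have inherited a winner without asking where it won, and rankings can flip when conditions change. My diluents stand where the cells and enzymes did, with sample age in place of medium or pH. I risk weak curves that I would blame on donors.

The direction is a separate, unexplained fact. Calcium helps rested blood, but its five-minute TRAP response runs about 30% below its 30-minute one. Plain saline is at full strength already and apparently ahead.

So it is not ready. I will switch to plain 154 mM NaCl and log every delay. Since the evidence is thin, I will first run both diluents on several donors' split samples at five and 30 minutes.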